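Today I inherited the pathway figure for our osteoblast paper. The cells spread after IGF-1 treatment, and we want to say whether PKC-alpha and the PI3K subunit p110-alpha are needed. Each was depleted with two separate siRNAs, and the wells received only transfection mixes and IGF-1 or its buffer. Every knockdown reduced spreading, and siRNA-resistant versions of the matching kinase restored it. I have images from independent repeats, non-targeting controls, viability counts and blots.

Seeing PKC and PI3K together behind a shape change makes me check how they were suppressed. That pairing can mislead when it rests on Go6983 and LY294002, since both drugs reportedly affect L-type calcium channels and one channel effect can pass for two kinase requirements.

These wells never saw a kinase inhibitor, so there is no shared drug target to chase. Separate siRNAs agree for each protein, and restoring the protein restores the response. I can read the data in the ordinary way, without adding channel blockers.

First, I will match the blots to their imaging runs and quantify depletion and re-expression, so that readers can see how much of each protein was present during the assay.

Second, I will hide the condition labels and measure cell area with one segmentation rule throughout. I will exclude dividing and overlapping cells by the same criteria in every group.

Third, I will calculate the response for each condition within each repeat as mean area with IGF-1 minus mean area with buffer. Using each condition's own baseline separates a weaker response from cells that were simply smaller to begin with.

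Fourth, I will compare each knockdown with the non-targeting control, and each rescue with its knockdown. The independent experiment is my unit of replication. I will plot those values with confidence intervals and put the viability counts alongside them.

Finally, I will draw both PKC-alpha and p110-alpha as required for full IGF-1-induced spreading in these cells. I will leave out any arrow from one kinase to the other, since the spreading measurements do not establish their order. The legend will cite the knockdowns and rescues as the basis for each assignment. Everything I need is already in the folder, so I can start the figure this afternoon.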